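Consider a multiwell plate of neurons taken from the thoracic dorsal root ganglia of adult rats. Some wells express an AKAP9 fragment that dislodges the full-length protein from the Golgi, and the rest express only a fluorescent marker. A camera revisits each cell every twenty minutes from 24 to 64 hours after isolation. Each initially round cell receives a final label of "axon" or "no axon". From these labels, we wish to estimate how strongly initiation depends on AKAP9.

Reading every "no axon" label as a block would overstate the dependence. Let d be the fraction of cells that die without initiating, and let f be the failure fraction among the remainder. The observed failure is then F = d + (1 − d)f, which rises with d even if AKAP9 is irrelevant.

The fragment raises d over multi-day recordings. We could solve for f = (F − d)/(1 − d), but that describes only survivors, which may express too little fragment to be affected. Arithmetic cannot repair this selection. The fragment therefore belongs in assays at roughly 24 to 36 hours, with that window checked locally because it is poorly defined.

We need a perturbation that leaves d at control levels and still acts in time. CRISPR knockout delivered before plating acts fast enough, lowering AKAP9 by 48 hours and preventing initiation through 64. Nucleofect BFP-marked Cas9 with an AKAP9 or non-targeting guide, plus membrane GFP. Verify depletion in parallel wells at 48 hours and confirm that d matches. Finally, compare f between the BFP-positive groups within each rat.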